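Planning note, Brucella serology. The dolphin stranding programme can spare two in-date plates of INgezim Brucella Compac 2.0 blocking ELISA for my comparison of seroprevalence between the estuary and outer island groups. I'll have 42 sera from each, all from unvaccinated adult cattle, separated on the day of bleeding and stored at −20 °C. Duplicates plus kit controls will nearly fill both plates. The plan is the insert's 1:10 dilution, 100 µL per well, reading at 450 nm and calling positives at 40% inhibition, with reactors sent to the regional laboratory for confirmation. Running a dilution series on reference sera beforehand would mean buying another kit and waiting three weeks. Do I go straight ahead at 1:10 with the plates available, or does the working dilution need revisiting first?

The plates come from a dolphin programme, and cetacean sera might need their own validation, but my samples are from cattle. The kit is designed for that species, and I am using the insert's dilution and threshold. Who bought it changes nothing, and the plates are in date.

Could anything else in my sera block the monoclonal antibody? Vaccine antibodies could, but these animals are unvaccinated, and adults will have no maternal antibody left. Antibodies to organisms such as Yersinia enterocolitica O:9 can recognise the same lipopolysaccharide, and exposure might differ between estuary and island. That is a general limit of Brucella serology, though, and titrating reference sera would not remove it. My reactors are already going for confirmation. Same-day separation limits haemolysis and bacterial growth, and antibodies keep well at −20 °C, so handling gives me no reason to dilute differently.

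The dilution also sets what 40% inhibition means. If I changed it, I would lose the validated threshold and risk missing weak reactors, and one extra kit would not establish a replacement. The three weeks would buy me very little.

That leaves the plates themselves, each of which is also a batch with its own timing and washing. My 84 sera in duplicate take 168 of the 192 wells, leaving 12 per plate for controls. It would be natural to put one group on each plate, but any plate difference could then look like a difference between locations. Avoiding that costs nothing.

I am confident in going straight ahead at 1:10 with the plates available. I will put 21 sera from each group on each plate and otherwise follow the insert.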